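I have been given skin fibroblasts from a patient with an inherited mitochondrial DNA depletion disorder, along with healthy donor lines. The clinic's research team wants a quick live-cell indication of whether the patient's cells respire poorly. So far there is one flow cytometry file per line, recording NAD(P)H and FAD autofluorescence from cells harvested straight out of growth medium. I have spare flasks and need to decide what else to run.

My instinct is to look for accumulated NADH and a low FAD/(NAD(P)H+FAD), but that expectation comes from sudden inhibition. This defect is lifelong. Activated mouse B cells with impaired mitochondrial DNA replication stay near resting NAD(P)H levels and have a higher ratio than controls. That evidence is limited, other labs' results are mixed, and fibroblasts could go either way, so I must establish the direction myself.

I will prepare quiescent and growing cells from every line, then equilibrate aliquots for 45–60 minutes with and without glucose. At constant temperature, I will excite at 355 nm and record median NAD(P)H at 450/50 and FAD at 560/40.

The deciding step is oligomycin, titrated around 10 µM and followed to a plateau. Respiring cells should gain NAD(P)H, while a flat response would suggest impairment even if the ratio is high. About 5 µM FCCP should undo the rise in donor cells. Adding 10 mM glucose to separate starved aliquots will test glucose use. I will report both signals and confirm any defect by oxygen consumption.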